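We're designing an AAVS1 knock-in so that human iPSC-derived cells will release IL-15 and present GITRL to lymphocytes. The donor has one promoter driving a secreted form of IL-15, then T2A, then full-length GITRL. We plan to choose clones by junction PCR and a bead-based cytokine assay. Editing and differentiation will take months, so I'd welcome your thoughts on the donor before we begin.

Change the cassette to GITRL–T2A–IL-15, keeping GITRL's anchor and the cytokine's leader, with a stop codon only at the end. Type II ligands translated after a secreted protein can barely appear on the membrane, yet your clones could pass both screens. Sparing GITRL's C-terminus the T2A remnant isn't worth that risk. The precedent is limited to plasmid-expressed 4-1BBL and IL-12, so before editing, express both orders transiently, with separate plasmids as your benchmark. Commit to a donor only once you see both GITRL on intact cells and IL-15 in the medium.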